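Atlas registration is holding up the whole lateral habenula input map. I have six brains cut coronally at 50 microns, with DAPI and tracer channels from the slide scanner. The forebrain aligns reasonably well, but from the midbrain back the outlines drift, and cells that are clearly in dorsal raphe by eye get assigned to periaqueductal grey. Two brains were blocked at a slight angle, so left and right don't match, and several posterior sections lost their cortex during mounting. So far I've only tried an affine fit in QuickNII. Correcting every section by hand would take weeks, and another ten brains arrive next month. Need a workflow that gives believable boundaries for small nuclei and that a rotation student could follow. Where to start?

Start by moving one angled brain into ABBA, the Fiji registration tool that works with QuPath. An affine fit cannot correct local midbrain distortion.

Run DeepSlice for initial positions, check section order, and set one cutting angle per brain, which fixes the left-right mismatch. Then run elastix affine followed by spline registration on DAPI. Where cortex is missing, restrict registration to the brainstem.

Hand-correct only sections containing key nuclei, using BigWarp landmarks on the aqueduct, midline and medial longitudinal fasciculus, with the tracer hidden. Export the regions to QuPath for counting.

The Allen dorsal raphe outline is tight, so even good fits can misassign cells. Stain a few sections for TPH2 and define one boundary rule for the student. For next month's brains, block in a matrix and embed in gelatin.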